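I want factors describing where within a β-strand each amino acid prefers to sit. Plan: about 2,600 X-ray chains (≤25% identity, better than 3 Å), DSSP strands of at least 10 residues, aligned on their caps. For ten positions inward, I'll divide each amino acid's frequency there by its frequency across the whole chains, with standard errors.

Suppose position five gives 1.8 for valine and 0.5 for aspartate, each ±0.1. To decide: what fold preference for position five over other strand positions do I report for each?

Report neither 1.8 nor 0.5 as a preference for position five over other strand positions. That preference is probably about 1 for both, and needs a different denominator.

Dividing by whole-chain frequency combines two things: how much a residue favours strands at all, and where it sits within them. This would be harmless if strands had the same composition as whole chains, but valine is enriched in strands roughly 1.7 to 1.9-fold, and aspartate occurs at roughly half its overall frequency. Composition alone could therefore give both values. As rough estimates, the positional factors are 1.8/1.8 ≈ 1.0 for valine and 0.5/0.5 ≈ 1.0 for aspartate, with errors of at least ±0.06 and ±0.2.

To get the reportable numbers, divide each residue's frequency at position five by its frequency at the other positions of the same strands of ten or more residues, and bootstrap by chain for intervals. Keep 1.8 and 0.5 only if labelled as enrichment relative to whole chains.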